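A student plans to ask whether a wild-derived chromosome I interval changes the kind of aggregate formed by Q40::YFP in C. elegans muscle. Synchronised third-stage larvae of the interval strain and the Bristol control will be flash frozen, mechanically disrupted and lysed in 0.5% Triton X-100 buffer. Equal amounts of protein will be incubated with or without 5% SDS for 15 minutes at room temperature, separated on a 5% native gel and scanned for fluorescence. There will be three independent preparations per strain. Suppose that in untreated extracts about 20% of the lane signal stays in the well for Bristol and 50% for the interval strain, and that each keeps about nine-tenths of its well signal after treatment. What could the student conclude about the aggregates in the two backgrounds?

Consider a Q40::YFP molecule in a larval muscle cell, either diffusing freely or packed into an aggregate. Flash freezing holds it in that state, and Triton then releases it without dissolving polyglutamine fibrils. Could a free molecule join an aggregate while the extract waits? Seeds are present, but lysis dilutes the protein greatly and slows that growth. Moving an extra 30% of the signal into the well during a short preparation is unlikely.

Next the molecule spends 15 minutes in 5% SDS. If its YFP unfolded, it would vanish from the scan whether or not the aggregate survived. However, the YFP barrel tolerates SDS well at room temperature in ordinary neutral to mildly alkaline buffer, and keeping nine-tenths of the well signal shows that little is lost here. A molecule merely caught in membranes or a loose assembly would be freed and enter the gel, so such trapping can explain only about a tenth of the well signal.

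The student can conclude that the interval strain has about 2.5 times as large a share of its Q40::YFP in aggregates, and that these are predominantly SDS-resistant in both backgrounds. Resistant material amounts to roughly 18% of the starting signal in Bristol and 45% in the interval strain. By this criterion, the interval increases the amount of aggregate without detectably changing its kind, although finer structural differences between two SDS-resistant forms would not show in this assay.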